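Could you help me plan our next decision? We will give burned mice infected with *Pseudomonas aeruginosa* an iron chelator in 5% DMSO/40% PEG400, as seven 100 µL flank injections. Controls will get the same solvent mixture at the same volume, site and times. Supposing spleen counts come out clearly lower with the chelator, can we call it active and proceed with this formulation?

Yes. Repeated DMSO/PEG400 injections do reduce bacterial spread and gut leak in this model, which inflates a drug's apparent benefit when the controls go untreated. Your controls receive identical injections, so a clear difference shows benefit beyond the vehicle, whether the vehicle acts through its solvents or its fluid.

Compare log spleen counts between the two groups and report the difference with its confidence interval. Name the formulation, since the size could differ in another. If the chelator clearly wins, keep the vehicle and proceed.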